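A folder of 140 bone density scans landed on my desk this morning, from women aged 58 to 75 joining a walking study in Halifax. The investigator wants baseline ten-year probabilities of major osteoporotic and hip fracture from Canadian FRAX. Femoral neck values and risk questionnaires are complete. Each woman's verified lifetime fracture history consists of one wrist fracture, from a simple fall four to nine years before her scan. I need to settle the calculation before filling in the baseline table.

Do these old fractures need more than a yes? They would if anyone had two or more, when I would multiply major fracture probability by 1.3 and hip probability by 1.7. A single clinical vertebral fracture would call for the 1.3 alone. Canadian FRAX underestimates those histories because it ignores number and site. But each woman here has just one wrist fracture, which, like a lone hip fracture, needs no adjustment. I will enter femoral neck density, answer yes to prior fracture, and report the probabilities as they come.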